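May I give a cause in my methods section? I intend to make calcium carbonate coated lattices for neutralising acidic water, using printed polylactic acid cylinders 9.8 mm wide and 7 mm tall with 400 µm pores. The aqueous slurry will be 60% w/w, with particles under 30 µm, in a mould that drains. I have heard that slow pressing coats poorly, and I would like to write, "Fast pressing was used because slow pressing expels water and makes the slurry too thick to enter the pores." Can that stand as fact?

You can state the effect as fact, but that cause is only a possibility. Bench experience with your materials is that 1–5 mm/min gives a sparse coating although the target force is reached, and that uptake increases until around 100 mm/min. Don't attach a number to the low-speed shortfall, since that experience supplies none.

Escaping water may thicken the slurry before it gets in. It is also possible that a quick stroke packs particles harder against the struts, so that fewer wash off. Either would give a heavier finished lattice after fast pressing, so your weighings won't tell them apart. The procedure is the same under both explanations.

1. Find the yield force of a spare lattice and set your target beneath it to avoid deformation. Report nominal pressure as force divided by bore area.
2. Record each lattice's dry mass, place it in the mould and add 1 mL of slurry.
3. Go directly to the target at 100–200 mm/min. Removing some of the water is sufficient. Test the stop on a spare, and try lowering the trigger if it overshoots.
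4. Take the lattice out with its powder packing intact for support. Heat for 45 minutes just above the melting peak, at 155 °C for a grade that melts slightly below that. A full hour takes the pores under 300 µm.
5. Let it cool, sonicate it in water for 30 minutes, and dry it.
6. Divide the added mass by the finished mass, expecting roughly 6–8%, and cut one lattice open to examine the inside. Measure neutralising performance separately.

For the write-up, use this wording: "Lattices were pressed at 100–200 mm/min because slow pressing leaves a sparse coating, possibly through water loss from the slurry or looser packing of particles against the struts."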